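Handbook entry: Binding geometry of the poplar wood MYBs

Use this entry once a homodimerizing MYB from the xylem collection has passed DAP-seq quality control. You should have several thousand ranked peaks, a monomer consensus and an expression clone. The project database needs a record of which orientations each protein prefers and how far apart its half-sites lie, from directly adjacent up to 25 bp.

The requested range includes gaps of 0–1 bp. There, one half-site can stop resembling the monomer motif, so consensus pairs can miss even the commonest dimeric site. Allowing one mismatch is unlikely to help. Steps 2 and 4 matter most.

1. Count consensus pairs by orientation and gap against a background preserving monomer abundance, since frequent monomers pair by chance. Record negatives at short or overlapping spacings as unresolved.

2. Learn full-length dimer matrices de novo from high-throughput SELEX with long random inserts. Use full-length protein, because truncation can change spacing preferences. Build each matrix from an enriched seed and its single-mismatch neighbors. Allow several per arrangement, and leave both halves unconstrained so that an altered half can emerge.

3. If you have only peaks, align and orient single monomer matches, find words enriched at fixed flanking offsets, and build matrices from those subsets. Ordinary discovery tends to fail because thousands of peaks undersample long motifs. This fallback is untested, so reserve peaks for validation.

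4. Scan with each matrix, starting at p = 0.00001. Enrichment is hits in peaks divided by hits in shuffled peaks. Change the informative bases in the altered half and rescan. Unless matches fall severalfold, the normal half may explain the enrichment.

5. Score bound and unbound genomic windows by their best match. Compare the area under the precision–recall curve for monomers alone and with each dimer added. A gain supports an altered motif, but real conventional dimers may add little. Inspect peaks with high dimer and low monomer scores.

6. Record enriched conventional arrangements and validated altered ones with their matrices. A borrowed matrix may merely overlap a looser true motif, so check whether simulated sequences selected with that looser motif reproduce its enrichment. Confirm dimer binding by gel shift against a single-site probe.

Evidence for drastic alteration is thin and comes from plant MYBs. Check every protein separately, even close paralogs. Where the learned halves match the monomer, counting should suffice.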